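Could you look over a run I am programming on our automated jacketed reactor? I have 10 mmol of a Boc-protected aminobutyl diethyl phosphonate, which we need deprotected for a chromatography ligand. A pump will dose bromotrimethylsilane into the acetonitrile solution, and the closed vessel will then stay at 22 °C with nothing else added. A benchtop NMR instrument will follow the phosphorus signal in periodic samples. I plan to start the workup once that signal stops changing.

Change the initial charge to include 3-mercaptopropyl silica and triethylamine together, at three to four equivalents each of thiol and base. Your esters will release 20 mmol of ethyl bromide, which can ethylate the deprotected amine at 22 °C even without base, and phosphorus monitoring may miss this. The thiol intercepts it, whereas triethylamine alone could aggravate the problem. Dose about eight equivalents of bromotrimethylsilane at 0 °C, warm, and confirm complete deprotection by LC-MS. Precedent is limited to piperidines, so run a small portion first and inspect its proton spectrum for N-ethyl signals after desalting.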